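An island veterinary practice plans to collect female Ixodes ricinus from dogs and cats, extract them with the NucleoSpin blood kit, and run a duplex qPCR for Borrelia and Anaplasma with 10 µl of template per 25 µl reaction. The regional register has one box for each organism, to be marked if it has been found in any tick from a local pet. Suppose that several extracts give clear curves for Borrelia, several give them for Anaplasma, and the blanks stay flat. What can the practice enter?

Accept the positive wells and enter both organisms as found. The justification follows from how a well comes to give a signal.

First, the tick must yield target DNA. Call the fraction of ticks that do so p.

Second, some of that DNA must reach the reaction. If a 100 µl eluate holds N copies and you test v µl in total, the chance of taking at least one copy is 1 − exp(−Nv/100). Call the average chance of capturing enough to detect s.

Third, the reaction must be able to amplify what it receives. Call the chance that the extract prevents this b. With a specific assay and no contamination, the expected positive fraction is then roughly p × s × (1 − b).

That last factor can be large enough to matter. At 10 µl, extracts made with this kit from pet-derived females, even flat ones, can block either target completely. Results differ between labs, so anyone estimating p should spike about 20 of their own negative extracts, run them at 10 µl and 2 µl beside a spike-only control, and count failures per target. If 2 µl clears the failures, they should retest every negative at that volume.

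Now consider what the register asks. It needs to know only whether p exceeds zero. Both s and 1 − b lie between zero and one, so they can shrink the positive fraction but cannot produce a signal when p is zero. Whatever causes the blocking, and however common it is, a positive stands. Recovering further positives would leave both boxes marked exactly as before, so the negative extracts need no more work.

Review the curves for each target against the usual threshold, confirm that the positive controls amplified, and record the flat extraction and no-template blanks. Then mark both boxes on the strength of the 10 µl run.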